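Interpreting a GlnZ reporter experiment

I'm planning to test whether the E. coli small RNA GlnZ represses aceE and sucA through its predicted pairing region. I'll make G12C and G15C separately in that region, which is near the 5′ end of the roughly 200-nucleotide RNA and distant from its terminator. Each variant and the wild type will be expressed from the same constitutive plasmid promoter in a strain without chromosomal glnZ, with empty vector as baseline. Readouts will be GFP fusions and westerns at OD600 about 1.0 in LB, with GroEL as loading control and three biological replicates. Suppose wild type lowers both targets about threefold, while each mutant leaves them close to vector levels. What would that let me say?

The position of the substitutions matters, because a mutant small RNA can lose activity by being unstable as well as by failing to pair. Here both are single-base changes far from the terminator and its U-rich tail, which provide much of the protection and Hfq binding, and the promoter is the same throughout. To mimic your result, each change would separately have to remove most of the functional RNA. That is much less likely than each disrupting a short duplex, where replacing a central G–C pair with a mismatch is costly.

You could say that GlnZ expressed from the plasmid lowers AceE and SucA about threefold under these conditions, and that repression of both requires G12 and G15 in the predicted pairing region. Agreement between the fusions and westerns shows that the effect applies to the native proteins as well as the reporters. This is good evidence that GlnZ uses the same region to regulate both targets, as the base-pairing model predicts. Restoring repression with compensatory target mutations would extend the claim to the exact base pairs involved.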